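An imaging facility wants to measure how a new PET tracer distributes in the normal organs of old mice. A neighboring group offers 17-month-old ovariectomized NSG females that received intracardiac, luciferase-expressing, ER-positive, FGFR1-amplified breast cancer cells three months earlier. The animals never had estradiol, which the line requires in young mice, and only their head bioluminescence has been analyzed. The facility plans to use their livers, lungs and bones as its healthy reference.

The telling detail is that these mice were already 14 months old when the cells were injected.

**Question 1. Can their organs be presumed free of tumor?**

No. The requirement for estradiol was established in young hosts and need not hold in old ones. Beyond a year of age, mice can support metastases from this kind of line both inside and outside the brain, and removing the ovaries makes little difference. The working assumption should be that most or all have extracranial disease. Tracer uptake in those deposits would be recorded as normal organ uptake and distort the reference.

**Question 2. What should be done with the offered animals?**

Assess their health promptly, and add humane endpoints for systemic burden, including weight loss, labored breathing and impaired movement. Reanalyze any saved whole-animal images with separate head and body regions. Continue imaging, and look for signals that increase over time beyond the background of a tumor-free mouse. At necropsy, examine individual organs ex vivo and by histology, since total body light does not show which are affected. Verify head signals through blinded lesion counts in spaced brain sections.

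These checks also test the expectation itself. It is based on only a couple of amplified lines, and not every ER-positive line will behave alike. Any growth found would not establish complete estrogen independence, because ovariectomy spares other sources of the hormone.

**Question 3. How should the facility obtain its reference?**

It should use uninjected mice matched for strain, age and surgery. If they must be held for months in old age, it should allow for losing roughly a third. The starting number is the number needed divided by survival, so six reference animals at a survival of 0.65 call for ten mice. The offered animals could form a separate tumor-bearing group once their disease has been mapped.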